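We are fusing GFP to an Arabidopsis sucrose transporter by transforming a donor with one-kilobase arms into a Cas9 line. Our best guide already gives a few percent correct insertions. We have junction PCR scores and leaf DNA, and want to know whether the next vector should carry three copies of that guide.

Usable plants equal transformants × junction-positive fraction × the fraction of those that are precise. Junction PCR misses the last factor. With an efficient guide, extra cassettes, identical or different, may add no cutting yet shrink that factor severalfold, so yield falls while junction scores hold.

Therefore keep one cassette, reserving extras for poor targeting. Calculate yield as plants with a correct full-length allele, amplified with primers outside both arms, divided by all plants screened. Evidence is limited and varies between labs, so check any larger vector alongside your original.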